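Many processing steps have an optimum, beyond which further treatment reduces the wanted result. Implant coatings illustrate this. Short water-attracting chains on a hydrogel can prevent scarring, whereas a thick layer can worsen it, probably through roughness. Since the thick layer wets perfectly, the easy test rewards the wrong choice. Any indirect measure may keep improving after the real outcome has turned.

**Worked case**

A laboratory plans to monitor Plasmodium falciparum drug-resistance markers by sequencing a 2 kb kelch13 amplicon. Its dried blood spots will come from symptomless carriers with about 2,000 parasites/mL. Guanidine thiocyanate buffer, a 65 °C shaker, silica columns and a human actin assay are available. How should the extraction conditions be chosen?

An open-ended step is about to be tuned with an indirect measure at hand, which makes it easy to go too far unnoticed. Lysis time corresponds to coating thickness, actin to wetting, and kelch13 amplification to freedom from scarring. Tuning on actin would favour long incubation and could drop light infections from the survey.

Overnight lysis in this buffer at 65 °C can render scarce parasite DNA undetectable even while human DNA yield rises. The cause is unknown, and the right duration is an empirical matter. Use two hours, which benefits this long amplicon, although one suffices for short qPCR targets. Purify immediately. Test any alternative on at least three low-density spots in duplicate reactions, judging by parasite Ct and confirming with kelch13 amplification itself.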